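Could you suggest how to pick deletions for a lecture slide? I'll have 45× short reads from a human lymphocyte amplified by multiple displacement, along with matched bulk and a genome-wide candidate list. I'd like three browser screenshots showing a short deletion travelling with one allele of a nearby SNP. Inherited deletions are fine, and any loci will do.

The obvious filter is perfect linkage, and any demand for perfection sheds real cases at the margins. A fixed glycine-growth cutoff probably misleads veterinary laboratories in this way, by excluding unusually tolerant isolates from the bacterial subspecies they belong to.

In your data, mismapped or mis-clipped reads that resemble reference will make about 30% of true deletions fail. That does harm when you need a count, a representative sample or an answer about a particular locus. You need any three, and a human genome carries many thousands of short heterozygous deletions, so plenty will remain.

Go ahead with the simple filter. Keep candidates for which all reads with one SNP allele show the deletion and none with the other allele do, then choose three well-covered examples that also appear in the bulk.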